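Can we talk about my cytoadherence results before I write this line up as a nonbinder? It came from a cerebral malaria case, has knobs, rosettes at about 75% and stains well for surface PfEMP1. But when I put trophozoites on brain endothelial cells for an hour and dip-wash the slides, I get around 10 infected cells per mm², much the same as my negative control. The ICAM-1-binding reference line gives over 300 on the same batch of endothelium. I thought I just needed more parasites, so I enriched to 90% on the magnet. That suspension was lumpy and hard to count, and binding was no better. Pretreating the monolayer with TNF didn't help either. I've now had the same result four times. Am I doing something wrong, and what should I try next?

I wouldn't call it a nonbinder yet, because rosetting is probably interfering. At 75%, most infected cells are surrounded by red cells that limit endothelial contact, and bulky rosettes wash off easily. The lumps after enrichment were probably infected cells sticking to each other. Mechanically disrupted rosettes quickly reform, and heparin can itself block adhesion.

Instead, start with rings, so they reach the endothelium before rosettes form. Add them synchronized and unpurified at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium. Coculture overnight at 37°C in 5% CO₂ and confirm healthy trophozoites by smear. Attachment can be weak, so replace dipping with a gravity wash: rest the slide face down on supports in warm, bicarbonate-free RPMI for 30 minutes. Fix, stain and count at least ten preselected fields, since binding can be clustered.

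Results with this approach are mixed, so check it on your line. Compare ring and trophozoite starts with identical washes on resting and TNF-treated endothelium, and put your reference line and negative control through the same treatment. If you have an antibody to the rosetting variant, stain bound cells to exclude a nonrosetting minority.

If binding stays low, try EPCR, ICAM-1 and CD36 protein spots, though rosettes can interfere there too, and stain your endothelium for EPCR. Cerebral isolates often use it, TNF lowers it, and your ICAM-1 control doesn't establish that it's there. If these tests also fail, report a rosetting line with no detectable binding under these static conditions, which is plausible even in cerebral malaria.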